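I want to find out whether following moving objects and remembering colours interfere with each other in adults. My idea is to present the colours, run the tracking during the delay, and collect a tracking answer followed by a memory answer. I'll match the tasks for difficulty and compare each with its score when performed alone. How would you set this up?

Change the timing. With tracking inside the memory delay, memory suffers but tracking often shows no cost, even with matched difficulty and especially when reported first. Whether the nesting itself is responsible is unknown.

Instead, present the colours and tracking targets together. After the motion, show both probes together, and only then ask one randomly chosen question. Compare each task with single-task blocks using identical displays. Expect both to drop by roughly 10 to 20 percentage points, and report that as mutual interference without claiming shared storage.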